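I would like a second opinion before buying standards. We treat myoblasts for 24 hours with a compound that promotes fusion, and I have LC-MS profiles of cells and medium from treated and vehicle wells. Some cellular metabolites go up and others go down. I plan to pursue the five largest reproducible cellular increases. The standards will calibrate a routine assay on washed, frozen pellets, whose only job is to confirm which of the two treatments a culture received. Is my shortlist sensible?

Go ahead with your five largest reproducible increases. Strong signals that separate treated pellets from vehicle pellets are what this assay needs.

Ranking that way causes trouble when the aim is to find a metabolite that reproduces a drug's effect on being added to cells. An exported signal may then show up as a cellular decrease, and large increases may be unrelated to the phenotype. Such a search calls for an inactive relative of the drug and a close look at the raw medium data. Your markers only have to report exposure in a washed pellet. They can do that without playing any part in fusion, so neither extra step is needed.

Confirm each identity against its standard by retention time and fragmentation. Prepare calibration curves, check recovery and matrix effects in pellet extract, and normalize to an internal standard and to protein or cell number. Make sure the signals survive your usual washing and storage. Finally, fix a cutoff and test it on blinded pellets from independent cultures, keeping the markers that classify them most reliably.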